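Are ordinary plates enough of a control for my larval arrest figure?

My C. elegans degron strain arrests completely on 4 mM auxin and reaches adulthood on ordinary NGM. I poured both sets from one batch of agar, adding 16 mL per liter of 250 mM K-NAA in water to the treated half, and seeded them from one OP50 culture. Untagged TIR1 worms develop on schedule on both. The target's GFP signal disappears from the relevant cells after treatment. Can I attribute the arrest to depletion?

Best answer: Yes, and ordinary NGM is the right comparison.

A dose of 4 mM deserves a second look when the auxin is IAA or free acid NAA delivered in ethanol. Those preparations can leave a poorer bacterial lawn, so treated larvae may be short of food as well as short of the protein. They can also carry far more ethanol than a routine vehicle plate does.

Your stock is the potassium salt in water. You added neither ethanol nor free acid, and you are already using the preparation on which lawns tend to grow better. An ethanol control would introduce something your treated worms never met.

The rest of your evidence supports the straightforward reading. Untagged animals grow normally on the same plates, the tagged strain grows normally without auxin, and the protein disappears where it should. Trying IAA as well would matter most if you had a faint phenotype or none, because the two auxins do not always agree. Yours is complete arrest. Make the figure as planned, and state the compound, solvent and dose in the legend.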